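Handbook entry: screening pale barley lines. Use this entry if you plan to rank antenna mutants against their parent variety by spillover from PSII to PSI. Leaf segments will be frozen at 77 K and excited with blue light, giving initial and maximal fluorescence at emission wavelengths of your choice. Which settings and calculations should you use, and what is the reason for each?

1. Pretreat every line with 720 nm light at 10 μmol m⁻² s⁻¹ for 30 minutes or longer. This standardises on State 1, which gives higher apparent spillover than State 2, although chlorophyll b-less barley lacks that difference.

2. Record Fm and R = Fv/Fm at 690 nm and at 10 nm spacing over 730–780 nm in every line. In State 1 cucumber, spinach and Alocasia, R passes through a minimum near 750 nm, so going further out raises apparent spillover. The pattern is not established in antenna mutants, hence the scan.

3. Start with your measured minimum as the PSI channel, and also report any customary channel with a higher R. The cause of the upturn is unsettled. PSII emission may trail on beyond the PSI band, or PSI's own Fv/Fm may depend on wavelength. The minimum is thus a sensible first choice without being proof of purity.

4. Compute spillover's share of PSI fluorescence at Fm as S = [R(λ)/R690 − γ]/(1 − γ). The term γ is PSII's direct share of Fm, removed because it imitates spillover. The formula requires purely PSII emission at 690 nm and unchanging intrinsic PSI fluorescence.

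5. Estimate γ line by line, since it may differ with genotype. Over 730–780 nm, use least squares to find a, b and RI (PSI's Fv/Fm) in γ(λ) = (a + bλ)/Fm(λ) and R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI. To test dependence on the assumed shape, refit by scaling a quadratic fitted to an isolated-PSII spectrum. Averaged templates with a vibronic shoulder fit poorly and should not be used.

6. Require the fit to reproduce any trough, with RI below all measured R values and γ between zero and R(λ)/R690. This screens out impossible solutions. It cannot confirm the PSII tail or wavelength-independent photosystem ratios, which are built in.

7. List S for γ from 0 to 0.20, a working range for 760 nm that your lines may exceed. A single γ leaves every ranking intact, so shortlist only mutants that still differ from the parent when each has its own.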